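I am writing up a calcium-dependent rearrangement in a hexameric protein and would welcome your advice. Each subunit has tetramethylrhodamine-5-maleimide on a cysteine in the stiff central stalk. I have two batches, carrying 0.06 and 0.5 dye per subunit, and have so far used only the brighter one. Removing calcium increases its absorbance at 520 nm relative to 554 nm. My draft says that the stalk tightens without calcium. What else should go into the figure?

Add fluorescence anisotropy and lifetimes for both batches across the calcium range before claiming tightening. Your band measures dye stacking, and a stalk that loosens can let short-tethered rhodamines align better while their attachment points separate.

Plot Δr = r(sparse) − r(heavy), the depolarization from energy transfer between dyes. Provided sparse anisotropy stays steady and lifetimes match throughout, a growing Δr on calcium removal supports tightening, while a shrinking one indicates separation. Present the absorbance ratio as an empirical state marker. Reversed stacking is not established for every site, so check it against known conformations.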